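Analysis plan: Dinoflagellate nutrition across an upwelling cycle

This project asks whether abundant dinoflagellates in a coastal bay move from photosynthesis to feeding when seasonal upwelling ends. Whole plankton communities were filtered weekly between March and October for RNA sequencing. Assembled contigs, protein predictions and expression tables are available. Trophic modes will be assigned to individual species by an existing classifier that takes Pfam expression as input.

Species bins will be built separately from EukProt and PhyloDB under identical settings, then classified with the same model. One database is insufficient because its missing genes mimic absent expression and can determine the call. Varying thresholds or sequencing depth leaves those omissions in place.

For every bin, transcripts per million will be totalled by KEGG pathway to compare photosynthetic and digestive expression over time. We will report a predicted transition only where both references recover it and pathway trends agree. Transitions dependent on one reference will be listed as unresolved.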